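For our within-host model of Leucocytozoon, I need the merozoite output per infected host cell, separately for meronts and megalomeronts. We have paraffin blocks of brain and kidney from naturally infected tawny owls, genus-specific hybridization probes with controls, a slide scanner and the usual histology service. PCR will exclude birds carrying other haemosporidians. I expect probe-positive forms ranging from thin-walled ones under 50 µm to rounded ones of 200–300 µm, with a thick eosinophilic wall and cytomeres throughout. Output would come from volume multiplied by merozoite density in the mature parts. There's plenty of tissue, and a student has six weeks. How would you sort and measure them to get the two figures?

The microtome turns each parasite into profiles, and a profile under 50 µm could be a whole meront, a young megalomeront or the edge of a large one. A thick wall should expose many glancing cuts, but it will not identify a young form that has yet to develop one. The probe establishes genus, not stage. Sorting single sections by diameter would therefore risk mixing the classes, while volumes calculated from off-centre cuts would be too small. PCR deals with other haemosporidians but cannot resolve this.

Host-cell morphology is more useful. Leucocytozoon megalomeronts typically occupy a greatly enlarged cell with a hypertrophied nucleus, the central body, which one section can easily miss. Cytomeres alone are insufficient because meronts can form them too. Following a structure through consecutive sections shows its nucleus, wall and full extent, and helps distinguish one infected cell from several packed together. That distinction sets the denominator of your output figure.

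Hybridization also digests the tissue with protease and deposits signal over tiny nuclei, so those slides are poor material for counting merozoites. Adjacent H&E sections avoid both problems. Paraffin processing shrinks the parasites, but this largely cancels when volume and density come from the same processed structure. Cutting does inflate counts by splitting nuclei between sections, so density needs counting through focal depth under oil immersion. Finally, applying mature density to a growing form does not give its eventual output, because its final volume is unknown.

I would have the service cut serial ribbons, with occasional sections hybridized to locate parasites and the rest stained with H&E. Have the student follow a manageable sample across birds, sorting by host-nuclear enlargement together with wall and internal structure, and leaving ambiguous forms unassigned. For complete, mature, unruptured forms, sum merozoite-bearing areas multiplied by section spacing, excluding wall and host nucleus, then multiply by that form's own density. Report each class by organ and bird. If the small forms yield no convincing mature meronts, report only the megalomeront figure and leave meront output as an uncertain model parameter.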